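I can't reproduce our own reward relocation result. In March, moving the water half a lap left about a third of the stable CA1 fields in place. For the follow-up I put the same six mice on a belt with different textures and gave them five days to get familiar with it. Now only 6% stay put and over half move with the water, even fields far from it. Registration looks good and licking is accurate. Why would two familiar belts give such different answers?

My best bet is belt order. CA1 can become mostly reward-referenced on a second belt and stay so once it is familiar, perhaps because the task carries over while the cues change. March also taught your mice that water moves. The order effect varies between labs and can be small in virtual reality, so test it in naive mice. Counterbalance belts, match training laps, and give each mouse its first relocation on either its first or second belt.

1. If fields follow water mainly on whichever belt comes second, order matters, so don't pool the belts as familiar.
2. If they follow water on the new textures regardless of order, those are probably weaker landmarks, so add distinctive cues.
3. If neither happens, suspect the earlier relocation, elapsed time or too little training.

Meanwhile, match the March exposure in your six and retest. Recovery suggests five days was too little. You can also retest the March belt after a few refresher days, though the original balance may not return.

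Beforehand, check that position zero is tied to the belt rather than the reward. Also shuffle cell identities, because 6% staying put may be chance.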